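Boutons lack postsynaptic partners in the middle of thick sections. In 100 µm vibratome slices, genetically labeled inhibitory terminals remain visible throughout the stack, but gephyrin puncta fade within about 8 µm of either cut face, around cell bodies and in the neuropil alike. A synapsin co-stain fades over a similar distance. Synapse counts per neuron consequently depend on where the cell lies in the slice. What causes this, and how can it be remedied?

This is almost certainly poor antibody penetration, since both stains fade from both faces while the genetic label persists.

The surest fix is to cut 30 to 40 µm sections and stain them free-floating in 0.3 to 0.5% Triton, with primaries for 48 to 72 hours at 4°C and secondaries overnight. If the center stays dim, shorten postfixation to 1 to 2 hours, or try citrate retrieval or brief pepsin digestion on existing tissue. Confirm success by plotting puncta density against depth.

For stacks already collected, count only where that plot is flat, perhaps 2 to 6 µm deep, and report synapses per membrane area rather than per neuron.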